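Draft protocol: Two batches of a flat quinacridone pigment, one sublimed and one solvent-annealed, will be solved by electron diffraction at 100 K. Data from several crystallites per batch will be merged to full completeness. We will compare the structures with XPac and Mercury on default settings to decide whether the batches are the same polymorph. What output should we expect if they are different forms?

Comments: The missing wedge often troubles electron diffraction, but your merging deals with it. Consider instead that the things being distinguished may be different assemblies of one building block. A test that can be passed by the block alone gives the same answer for both assemblies. Your pigment forms may share sheets, so different polymorphs could return an apparently perfect match and be recorded as one.

That is only a possibility for this pigment, but the software's limits apply whatever radiation supplied the coordinates. XPac can declare 3-D similarity from alternate molecules, and Mercury's 15 can all fall within a double layer that stacks differently. Add these steps.

1. Display the XPac construct and look for excluded molecules.
2. Overlay 20 to 30 molecules at 20% and 20°, increasing the number until the cluster outgrows a double layer.
3. Assign the same packing only if no molecule is excluded and the entire cluster matches.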